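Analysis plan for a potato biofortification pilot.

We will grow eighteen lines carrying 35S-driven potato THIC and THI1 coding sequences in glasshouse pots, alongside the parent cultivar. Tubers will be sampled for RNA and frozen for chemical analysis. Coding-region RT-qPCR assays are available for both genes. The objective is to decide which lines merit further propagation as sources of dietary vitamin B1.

Normal transcript totals will not exclude a line. In Arabidopsis seedlings, this gene pair can raise free thiamin over tenfold with totals barely changed, most plausibly through reduced native expression. Tubers may behave similarly.

Each gene will therefore receive a transgene-specific assay beside its total, with the parent cultivar as the negative control. In a few lines, LC-MS/MS of thiamin, thiamin monophosphate and thiamin pyrophosphate will test whether totals track thiamin. If they do not, we will measure these vitamers in every expressing line. Propagation will go to lines with the highest summed molar B1.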